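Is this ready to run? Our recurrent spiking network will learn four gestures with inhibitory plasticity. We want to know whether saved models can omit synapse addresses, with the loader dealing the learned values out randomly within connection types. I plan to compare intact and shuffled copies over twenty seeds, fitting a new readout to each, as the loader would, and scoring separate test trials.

Most people would worry about a stale readout penalising the shuffled copies, but you refit it every time.

The subtler issue is that one manipulation can wreck several things together, which misleads whenever the loss is attributed to just one. Shuffling erases learned structure and can also deprive strongly driven neurons of inhibition, probably destabilising activity. Someone asking why plasticity helped would then overrate connectivity, since a random network with the same overall balance might perform almost as well.

You are asking whether these particular values work without their addresses. Your shuffle is exactly what the loader would do, so any instability is a real cost of that storage scheme. Its mechanism cannot change your decision. Run the comparison as planned, and keep the addresses if accuracy falls by more than you can accept.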